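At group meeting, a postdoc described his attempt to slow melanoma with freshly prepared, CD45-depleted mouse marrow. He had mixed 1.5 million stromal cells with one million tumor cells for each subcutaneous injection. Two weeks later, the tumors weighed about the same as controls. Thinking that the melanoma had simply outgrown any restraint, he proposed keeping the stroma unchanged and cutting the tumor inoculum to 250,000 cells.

His stroma-to-tumor ratio is already 1.5, and the proposed change would raise it to 6. That is probably the wrong direction. With fresh marrow stroma, a ratio near 0.1 can restrain growth plainly, while a ratio of 1 does little and a ratio of 2 does nothing measurable. The reason is unsettled, but his negative result fits that behavior.

He should retain the million melanoma cells and cut the stroma to 100,000 before altering anything else. The full comparison should cover ratios of 0, 0.1, 1, and 2, with around twelve mice apiece and tumors weighed after a fortnight. If animals are available, 0.03 would show whether even less works better.

Not every laboratory sees suppression, and support for this dose pattern is limited, so he should treat it as a prediction to test and replicate any positive finding. He should also check that the same number of control cells, such as tumor-derived fibroblasts, leaves growth unchanged. His existing result speaks only to a ratio of 1.5.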